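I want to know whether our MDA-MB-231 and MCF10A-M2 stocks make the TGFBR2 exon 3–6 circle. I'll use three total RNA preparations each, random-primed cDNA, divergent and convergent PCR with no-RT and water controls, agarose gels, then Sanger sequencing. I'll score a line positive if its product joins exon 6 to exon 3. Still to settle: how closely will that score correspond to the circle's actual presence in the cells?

Sensitivity can be estimated first. At roughly 10–20 pg of RNA per cell, a PCR receiving cDNA from 20 ng samples 1,000–2,000 cells. Even at 10% conversion, one circle per cell supplies 100–200 templates, ample for 35 cycles. Random priming suits a molecule without a poly(A) tail. Detection should become erratic only around one copy per hundred cells, while the PCR plateau will conceal differences in abundance.

A tandem genomic duplication could put exon 6 before exon 3 in a linear transcript, which would pass both the no-RT control and sequencing. However, this requires a rearrangement with breakpoints in the two particular flanking introns. That is rare even in aneuploid lines, and less likely still in two unrelated ones, whereas back-splicing of internal exons is commonplace.

Template switching during reverse transcription or trans-splicing could also supply a few amplifiable molecules. Switching generally follows short sequence repeats, so it is unlikely to recreate an exact splice-site junction in three preparations. Trans-splicing can do so, but is usually much rarer than back-splicing.

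The score should therefore correspond closely to actual presence. An exact, reproducible exon 6–exon 3 junction with clean controls means that the stock very probably makes the circle, and a negative with a good convergent product means it is absent or very scarce. The score does not establish abundance or the complete internal exon structure. RNase R resistance relative to linear TGFBR2 would add direct evidence of circularity, but the plan is sound for this question.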